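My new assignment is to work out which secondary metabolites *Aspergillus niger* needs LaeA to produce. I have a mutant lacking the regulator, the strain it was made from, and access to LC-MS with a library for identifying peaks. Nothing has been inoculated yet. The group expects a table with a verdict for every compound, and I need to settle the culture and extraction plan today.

My instinct is to use yeast extract sucrose (YES) agar for its abundant production. But I need conditions where the parent makes a compound and still relies on LaeA for it. YES fails that test for asperrubrol, atromentin and JBIR86, which the mutant goes on making there. Czapek yeast autolysate (CYA) agar reveals all three dependencies and costs little coverage. That choice matters most, so CYA comes first.

Per liter, I need 30 g sucrose, 15 g agar, 5 g yeast extract, 3 g NaNO₃, 1 g K₂HPO₄, 0.5 g each of KCl and MgSO₄·7H₂O, 10 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, and 5 mg CuSO₄·5H₂O.

Both strains will spend seven days in a dark incubator at 25 °C. I will cut three plugs from every plate, extract with ethyl acetate, dichloromethane and methanol, dry down and reconstitute in methanol. When comparing peak areas, I must search the mutant's chromatograms too, or I will miss gains such as aspernigrin A.

If time permits, I will add liquid nitrate minimal medium to catch the large rise in BMS-192548, though I cannot expect atromentin or JBIR86 in liquid. YES would be a useful extra for demonstrating the bypass and covering pyrophen.

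Hits will need checking by complementation or an independent deletion. A point mutant would be a poor substitute, as it can retain compounds that a deletion loses. I will also measure pH and repeat under pH control if the strains differ, because LaeA loss weakens acidification.

The table therefore needs a verdict for each medium, with "untested" wherever neither strain makes the compound. These expectations rest on a single lineage, and seven days is not a proven optimum. If a peak I expect to lose persists, I will try leaner conditions before calling it independent.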